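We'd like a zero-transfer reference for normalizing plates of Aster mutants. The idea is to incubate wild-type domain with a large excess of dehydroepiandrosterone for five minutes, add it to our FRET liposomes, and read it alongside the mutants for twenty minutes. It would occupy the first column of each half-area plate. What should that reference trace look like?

You are relying on a reversible blocker to stay put after moving it into surroundings that can soak it up. Saturation achieved beforehand lasts only while enough ligand remains available to the protein.

Expect a level start followed by a steep fall in sensitized rhodamine emission, probably because the liposomes take up steroid and leave the domain free. More steroid prolongs the level stretch, but that early slope exaggerates the sustained inhibition. Calling this trace zero would make active mutants look weak or dead.

Use protein-free liposomes with matched solvent as your zero. If you also want a steroid-inhibited reference, incubate steroid with the liposomes for two minutes and add the domain last, to about 125 nM. That nearly removes the lag and gives a usable initial rate. Read every ten seconds, and treat those wells as a partial-inhibition control, since transfer continues with either order of addition.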